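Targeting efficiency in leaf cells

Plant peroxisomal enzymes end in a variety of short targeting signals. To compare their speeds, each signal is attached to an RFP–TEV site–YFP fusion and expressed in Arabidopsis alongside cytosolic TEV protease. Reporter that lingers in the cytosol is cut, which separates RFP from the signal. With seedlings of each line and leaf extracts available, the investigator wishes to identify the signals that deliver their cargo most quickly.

The customary readout is the proportion of full-length fusion on an immunoblot, but this assumes that imported protein is safe from cleavage. Peroxisomes admit folded complexes, and protease probably accompanies its substrate inside. Fast and slow signals can then give similar bands. Such entry is unproven, although extensive cleavage alongside predominantly peroxisomal RFP would support it.

Location is the better record, because RFP cleaved after entry stays in the organelle. Collect unsaturated confocal images at constant settings and mask peroxisomes using YFP. After background subtraction, calculate B, the ratio of mean peroxisomal to mean cytosolic RFP brightness.

Next, find v from mean peroxisome volume multiplied by peroxisome number, divided by the combined volume of peroxisomes and cytosol. Exclude the vacuole and chloroplasts, and do not borrow a yeast value. The share imported before cutting is approximately f = Bv/(Bv + 1 − v).

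Higher f identifies faster signals, provided protease levels match and both pools are measurable. RFP should be punctate in protease-free plants and diffuse when the signal is omitted.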